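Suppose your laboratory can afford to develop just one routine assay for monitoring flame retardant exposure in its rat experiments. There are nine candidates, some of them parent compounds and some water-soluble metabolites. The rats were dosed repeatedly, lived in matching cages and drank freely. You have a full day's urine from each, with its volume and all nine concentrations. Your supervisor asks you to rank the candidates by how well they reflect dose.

You will be tempted to rank them by amount excreted. Yet multiplying by volume can degrade most candidates and change your winner. Why? This design probably leaves little dilution to correct, and every spilled drop now enters your marker. Even water-soluble metabolites may pick up mere hundredths in R², or slip backward.

So rank on concentration first. Because the evidence is slim, also fit concentration times volume for each candidate, and bootstrap the R² difference by resampling rats within doses. Let amount into your ranking only where it clearly earns its place.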